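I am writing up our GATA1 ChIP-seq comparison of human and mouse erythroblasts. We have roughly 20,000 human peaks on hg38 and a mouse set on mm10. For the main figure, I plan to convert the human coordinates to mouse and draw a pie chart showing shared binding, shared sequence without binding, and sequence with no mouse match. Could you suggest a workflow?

Your third slice needs two sources of alignment. If you fill it with liftOver failures, it could be about twice as big as it should be. "Deleted" only says that those chains lack the region, and loosening the settings will not change that. Support for the twofold figure is limited, so let your own data set the size.

1. Get Ensembl's mammalian EPO alignment, which is built independently of the chains, and convert both peak sets to its assemblies.
2. Run liftOver with minMatch 0.1, using chains for those assemblies.
3. Search EPO with every human peak, accepting those with at least one base aligned to a mouse base.
4. Cross-tabulate the outcomes. Matching success rates do not mean that the same peaks mapped.
5. Put only double failures in the third slice, labeled "not alignable by either method". Divide the others by whether they overlap a mouse GATA1 peak.

Pooling also admits more false matches. Before submitting, check that shared placements coincide, look at flanking genes for some rescued peaks, and see whether your conclusions survive a stricter aligned-base cutoff.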